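Dear student,

An auditory physiologist would reasonably expect many active sensory cells to produce a large recording. In the cochlea, however, adjacent cells can push current in opposite directions at the same instant, leaving the electrode very little.

Someone studying worm diets might equally expect a survival test to catch any real benefit. Yet an early advantage can be washed out by later deaths when all ages are combined. Both measurements lose information by adding parts that disagree.

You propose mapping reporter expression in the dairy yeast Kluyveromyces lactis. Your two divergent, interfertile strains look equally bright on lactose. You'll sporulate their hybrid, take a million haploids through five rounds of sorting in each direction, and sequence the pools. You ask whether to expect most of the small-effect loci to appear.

Inheritance does some adding before you measure anything. Nearby alleles travel together, so one that increases expression can neutralise one that decreases it, like adjacent currents or early and late deaths. I suspect you'll get convincing peaks for unbalanced segments and miss balanced ones, even after five sorts. Reweighting the data, as one can for worms, won't unlink them.

In baker's yeast, extra meioses before selection can raise the locus count as well as the resolution, probably by freeing opposed alleles. The record across laboratories is uneven, and your species needs its own test. Trade the later sorts for two rounds of random mating and sporulation, keeping populations large and unselected. Then sort the 5% tails from both the original and intercrossed haploids. If the approach helps, the latter should give more loci at the same false discovery rate.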